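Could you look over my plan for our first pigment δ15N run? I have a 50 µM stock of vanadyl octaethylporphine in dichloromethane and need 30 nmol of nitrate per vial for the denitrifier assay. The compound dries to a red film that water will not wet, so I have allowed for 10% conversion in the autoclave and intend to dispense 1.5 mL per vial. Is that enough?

It is ten times too much. Dispense 150 µL, which holds 7.5 nmol of pigment and 30 nmol of nitrogen. That film converts almost completely in strongly alkaline persulfate, even without ultraviolet pretreatment. The poor yields associated with persulfate alone probably come from insufficient base.

Make the reagent with 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL (0.05 M and 0.5 M). Dry each aliquot fully in a combusted vial, add 1 mL, seal tightly, and try 55 minutes at 120°C.

Quantify nitrate by chemiluminescence, subtract the procedural blank, and divide by 30 nmol to get your yield. Should it fall short, verify the hydroxide concentration before adding pigment. Use little solvent, since it carries nitrogen, and aim for δ15N within 0.4‰ of an elemental analyzer measurement.

Support for this is limited to pure standards, so irradiate a few splits in dichloromethane for six hours before drying. Drop that step if yields and δ15N match the untreated splits. Natural extracts should keep it until they pass the same check.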